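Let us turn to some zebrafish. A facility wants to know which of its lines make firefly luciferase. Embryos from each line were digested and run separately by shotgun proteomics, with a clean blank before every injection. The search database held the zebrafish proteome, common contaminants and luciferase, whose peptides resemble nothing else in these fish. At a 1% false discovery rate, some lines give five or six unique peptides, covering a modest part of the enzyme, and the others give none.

When would a handful of unique peptides mislead you? It happens within large families of similar proteins, where a sample lacking one member's gene can still yield peptides assigned to it. There you would compare both coverage of the distinguishable sequence and peptide abundance across samples. But luciferase has no lookalikes in these embryos, and the blanks show no carryover. So apply the ordinary two-peptide rule. Report luciferase as present in the lines with five or six peptides, modest coverage notwithstanding, and as not detected in the rest.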